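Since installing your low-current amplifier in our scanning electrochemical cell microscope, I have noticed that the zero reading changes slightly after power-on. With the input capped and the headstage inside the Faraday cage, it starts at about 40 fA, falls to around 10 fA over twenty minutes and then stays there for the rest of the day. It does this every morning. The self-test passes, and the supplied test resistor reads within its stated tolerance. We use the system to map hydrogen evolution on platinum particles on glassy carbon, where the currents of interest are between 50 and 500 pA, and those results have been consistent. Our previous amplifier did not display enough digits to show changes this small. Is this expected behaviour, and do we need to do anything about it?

Yes, this is normal warm-up behaviour, and nothing needs fixing. Small offsets in the headstage electronics shift as it reaches operating temperature. A repeatable settling period followed by a stable reading, with the self-test and test resistor both passing, is what a healthy amplifier looks like. Your previous one may well have done the same without displaying it.

The 30 fA change is only 0.06% of your smallest signal of 50 pA, and the remaining 10 fA is 0.02%, so your existing results need no correction and you can start measuring straight away.

If you ever work at around 1 pA or below, allow 20 to 30 minutes of warm-up, then zero the amplifier or subtract the baseline. For your platinum maps, carry on as you are.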